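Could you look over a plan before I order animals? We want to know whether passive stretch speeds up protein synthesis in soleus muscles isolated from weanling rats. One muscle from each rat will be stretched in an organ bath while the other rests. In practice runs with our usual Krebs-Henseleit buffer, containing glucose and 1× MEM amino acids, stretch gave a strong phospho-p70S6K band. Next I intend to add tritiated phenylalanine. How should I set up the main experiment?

Most people would keep the buffer and add tracer, since the blot looks good. However, in mouse extensor digitorum longus, that buffer can let stretch activate mTOR without detectably raising synthesis. High-glucose DMEM supports both responses, so start there. This evidence comes from one laboratory, and rat soleus needs its own validation.

1. Pilot stretched and resting muscles in DMEM with 25 mM glucose, at 37 °C under 95% O₂/5% CO₂.
2. Equilibrate for 30 minutes at the soleus's own optimal length, then try intermittent 15% stretch for 90 minutes. Renew the medium every half hour.
3. Label during the last 30 minutes with 10 µCi/mL ³H-phenylalanine in 2.7 mM total phenylalanine.
4. Divide cpm per mg of washed, acid-precipitated protein by medium cpm per nmol phenylalanine, then by 0.5 hours.
5. Repeat your blots in DMEM so that both endpoints share a medium.

Order the main cohort only after stretch increases incorporation itself, and use that effect and its variance to set the numbers. If only phosphorylation rises, revisit the medium first.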